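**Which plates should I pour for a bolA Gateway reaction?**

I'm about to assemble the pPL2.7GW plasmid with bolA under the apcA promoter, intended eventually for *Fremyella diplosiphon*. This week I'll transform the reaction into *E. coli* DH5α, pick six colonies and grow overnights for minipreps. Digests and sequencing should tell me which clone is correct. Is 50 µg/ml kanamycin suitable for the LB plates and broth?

**Best answer**

Yes, use it for both. This plasmid does cause lysis at ordinary kanamycin concentrations once it is in *F. diplosiphon* SF33 or ΔrcaE, whose liquid cultures need 3.5 and 6 µg/ml, respectively. Your host this week is DH5α, however, and cloning the same plasmid there works at the standard concentration. Borrowing the cyanobacterial doses would only invite background growth.

After transformation, let the cells recover for about an hour at 37 °C in SOC without antibiotic. Spread them on your selective plates, and plate some cells that received no DNA to check the selection. The next day, pick six well-separated colonies into LB with kanamycin and shake them overnight. Miniprep each, run your diagnostic digest, and sequence across the promoter, insert and junctions of those with the expected pattern. Save a glycerol stock of a correct clone.

You don't need a dose series or extra passages for any of this. Pour the plates at 50 µg/ml.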